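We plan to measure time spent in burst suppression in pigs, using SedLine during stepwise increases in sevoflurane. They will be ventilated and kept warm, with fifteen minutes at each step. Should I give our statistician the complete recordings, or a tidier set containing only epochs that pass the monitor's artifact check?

Send the complete recordings, because your outcome is the disappearance of a signal, and the tidier set depends on a machine finding that signal credible. When a source falls silent, leftover noise may be taken for interference. Here that would remove the pigs' deepest periods and make sevoflurane seem less suppressive than it is.

In dogs, SedLine sometimes flags heavy suppression without any movement, although low artifact doesn't exclude it. Limited evidence shows more flagging with sevoflurane than with isoflurane or propofol, and nobody knows why. In pigs this is only a suspicion, so lighten a pilot animal without touching the electrodes and see whether any flags clear as continuous EEG returns.

Before dropping an epoch, read its raw trace, suppression ratio and muscle activity together. Keep flat stretches with quiet muscles and acceptable impedance, and have your statistician report each step with and without exclusions.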